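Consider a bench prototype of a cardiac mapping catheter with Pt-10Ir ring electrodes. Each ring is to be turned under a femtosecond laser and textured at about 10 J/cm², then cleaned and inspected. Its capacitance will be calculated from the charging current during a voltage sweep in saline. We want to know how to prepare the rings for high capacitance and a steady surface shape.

Capacitance equals charging current divided by sweep rate, and that current comes from whatever surface survives cleaning. The result therefore reflects both laser and cleaner. A minute's ethanol sonication fractures this texture, removing pieces up to about 10 µm, yet the survivor looks well textured, so final inspection cannot separate the two influences. CO₂ snow removes pieces up to about 4 µm and, whatever the mechanism, leaves higher capacitance with similar short-term shape stability. Hence, texture each ring in segments and spray each finished segment with snow at about 30° to the stage.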